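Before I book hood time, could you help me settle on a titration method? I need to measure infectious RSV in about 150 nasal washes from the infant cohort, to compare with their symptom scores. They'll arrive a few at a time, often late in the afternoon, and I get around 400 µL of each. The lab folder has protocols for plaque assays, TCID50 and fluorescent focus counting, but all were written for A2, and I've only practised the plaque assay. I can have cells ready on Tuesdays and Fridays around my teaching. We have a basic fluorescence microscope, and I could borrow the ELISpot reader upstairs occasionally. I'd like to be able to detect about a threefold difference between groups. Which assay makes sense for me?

Use the fluorescent focus assay in 96-well plates. It needs little sample, works with your microscope and detects clinical strains that plaque poorly. Your plaque practice will transfer directly.

1. Process washes on arrival, even late in the day, keeping any wait short and at about 20°C. Many clinical strains lose infectivity faster at 4°C, to differing degrees, so overnight refrigeration could distort your comparison. Clarify briefly, mix 1:1 with medium containing 50% sucrose and snap-freeze three aliquots for storage at minus 80°C. Freeze them all, even on cell days, so handling is consistent, and record the time and holding temperature since collection.
2. Have HEp-2 cells about 90% confluent on Tuesdays. Use Fridays if you can fix at the weekend.
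3. Thaw rapidly and plate 50 µL in duplicate at four or five fivefold dilutions, starting at 1:5 to dilute the sucrose and mucus. Include antibiotics and an antifungal.
4. Adsorb for two hours, replace with medium containing 2% serum, and fix at 20 to 24 hours, before much secondary spread. Fixed plates keep for a week in PBS in the fridge.
5. Stain with an anti-F or anti-N antibody that recognises both subgroups. Count wells with roughly 20 to 150 foci, blinded to symptoms.

Put uninfected wells and a single-use reference aliquot on every plate. Pilot five or six washes fresh and frozen to check recovery and timing. Washes may behave differently from cultured isolates, so also compare portions held on ice and at 20°C for your longest expected delay. If foci are faint, extend to 48 hours under methylcellulose. At about 25 washes per run, book six sessions plus two for piloting and repeats.

The assay should resolve threefold, but variation between infants is the real limit. Two groups of 75 give about 80% power if the standard deviation is 1 log10, and it may be larger. Adjust for days since onset, and treat negatives as below the detection limit rather than dropping them.

If counting becomes a burden, choose the 48-hour version with a peroxidase stain from the outset and batch plates for the ELISpot reader. Plaques are mainly worthwhile for matching earlier data, while routine TCID50 is too coarse here.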